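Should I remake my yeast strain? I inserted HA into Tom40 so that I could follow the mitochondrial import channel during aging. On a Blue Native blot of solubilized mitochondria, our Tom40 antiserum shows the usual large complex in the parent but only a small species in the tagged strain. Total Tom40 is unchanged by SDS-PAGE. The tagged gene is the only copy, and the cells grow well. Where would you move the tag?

Your cells grow well with their only copy of an essential channel tagged, so some of it must work. Even polyclonal serum can recognize a small form while missing the assembled one, where epitopes may be buried. Before rebuilding, blot one native extract in duplicate with titrated antiserum and anti-HA, including the parent. Also measure precursor import, because anti-HA might miss the complex too. Either antibody giving a specific full-size band demonstrates some assembly. If neither does but import persists, the complex may be hidden, scarce, or detergent-sensitive, or a smaller form may be active.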